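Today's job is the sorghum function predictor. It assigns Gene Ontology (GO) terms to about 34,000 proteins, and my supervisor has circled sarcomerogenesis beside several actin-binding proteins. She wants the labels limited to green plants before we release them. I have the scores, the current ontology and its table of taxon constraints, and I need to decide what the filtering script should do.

These labels arise because predictors learn from a vocabulary shared across kingdoms. In that vocabulary, some curated plant terms sit beneath or regulate terms marked as non-plant, so deleting whole branches would erase real biology.

I'll instead allow terms with experimental support in any green plant, plus plant-only terms and all their ancestors, and judge each constraint conflict by its annotations. Other predictions will move to their most specific allowed ancestor along every path. Sarcomerogenesis then yields actomyosin structure organization, among others, which I'll record as hypotheses beside the original.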